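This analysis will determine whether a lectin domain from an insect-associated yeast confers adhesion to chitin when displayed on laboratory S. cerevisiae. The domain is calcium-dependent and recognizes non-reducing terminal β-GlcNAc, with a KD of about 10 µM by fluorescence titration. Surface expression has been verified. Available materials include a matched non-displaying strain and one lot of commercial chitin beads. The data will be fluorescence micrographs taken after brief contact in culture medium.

The conventional comparison of two strains on washed beads risks a false negative. Each chitin chain has only one end this domain can use, and that end may be inaccessible. Without several at the contact site, avidity cannot develop. Our primary comparison will therefore use beads partially digested with chitinase, with untreated beads as the reference.

1. We will remove the storage solution and set aside undigested beads.
2. We will treat the rest with Trichoderma viride endo- and exochitinases to generate new ends. The pilot will cover 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes. These conditions have not been validated.
3. Beads will be washed thoroughly, because even micromolar GlcNAc or diacetylchitobiose can compete.
4. We will fix the mildest condition that leaves beads intact and clearly discriminates between strains, then test all four strain and bead combinations.
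5. Fluorescently stained cells, in medium with 10 mM CaCl₂, will be combined with beads at 3:1.
6. Each 200 µL sample will receive 1 mL of medium, be inverted and stand for two minutes. After another inversion and ten seconds of settling, the supernatant will be discarded. This wash will be performed twice in total.
7. We will calculate attached/(attached + free) from about ten comparable fields per condition. This fraction omits cells lost during washing.
8. Yeast aggregates will not be scored as bead adhesion. A separate aliquot will receive 25 mM EDTA, which should disperse calcium-dependent clumps. Another will receive free GlcNAc to test binding specificity.

Heavy decoration confined to displaying cells on digested beads will support adhesion through chain ends. A negative on untreated beads alone will not be taken as inactivity.

The approach has support from just one lectin and one bead source, and end exposure is inferred. Our conclusions will not extend to prolonged incubation or soluble protein.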